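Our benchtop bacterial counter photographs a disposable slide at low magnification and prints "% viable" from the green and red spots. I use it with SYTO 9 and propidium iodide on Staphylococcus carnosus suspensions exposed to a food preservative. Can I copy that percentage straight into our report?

Label it "maximum survival among counted cells", and label the red percentage "minimum damage". Both assume little extracellular red staining.

Your counter can't distinguish filled cells from outlines. SYTO 9 also marks the cell's rim and stays there despite propidium iodide, so a damaged cell with apparently no nucleic acids left registers as green only.

Experience differs among labs, so test your own suspension. Examine its green cells by structured illumination, subtract hollow rings from the live count while keeping them in the total, and plate an aliquot.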